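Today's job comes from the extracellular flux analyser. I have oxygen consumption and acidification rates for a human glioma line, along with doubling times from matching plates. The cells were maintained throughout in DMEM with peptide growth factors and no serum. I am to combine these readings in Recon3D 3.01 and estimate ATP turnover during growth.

Respiration bounds won't fix the missing acyl synthesis in this model. With no lipid available, it either draws on its triglyceride sink, distorting ATP turnover, or cannot grow. I'll disable sinks and demands and restrict uptake to medium and oxygen. Then I'll reversibly pool one each of cytosolic palmitoyl-, stearoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA, and let that interconvert with Rtotal2-CoA and Rtotal3-CoA. The ratio is my assumption. Each donor must be synthesisable, which excludes linoleate. Finally, I'll require growth when fed, and no ATP or carbon output when unfed.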